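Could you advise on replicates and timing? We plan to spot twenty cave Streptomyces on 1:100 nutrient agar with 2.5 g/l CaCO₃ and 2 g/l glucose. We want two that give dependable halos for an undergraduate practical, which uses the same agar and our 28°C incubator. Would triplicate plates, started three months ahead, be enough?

You will be rejecting candidates after one kind of test, which can conceal an ability if the test never calls for it. An antiplatelet drug can look useless in mice whose artery was merely plugged with bare nylon, probably because little clot remains to treat.

Cave Streptomyces have such a trap. On minimal agar, glucose suppresses clearing in many strains, for unknown reasons, so a survey with sugar throughout may miss most dissolvers. But that would cost you only if you cared what they do on other media. Your class uses dilute nutrient agar, where glucose promotes clearing, and you are selecting on exactly that.

Go ahead with triplicates. Incubate for four weeks beside uninoculated plates, score growth and halos separately, and take the two most consistent strains. Three months leaves time to grow the class plates too.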